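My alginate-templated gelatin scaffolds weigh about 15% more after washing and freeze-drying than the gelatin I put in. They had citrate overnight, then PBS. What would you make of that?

My best bet is dried PBS. It contains about 10 mg of salt per mL, all of which stays behind when you freeze-dry. A 5% gelatin scaffold holds roughly 1 mL of liquid per 50 mg of gelatin, so salt alone could add about 20%.

Take a few weighed scaffolds, give them three or four 30-minute washes in plenty of deionized water, then dry and reweigh them. Keep the water cold if the gelatin isn't crosslinked. If the excess disappears and the rinse conductivity falls to near that of fresh water, just add those rinses to your protocol. Ending a little below your input mass is normal, since gelatin powder contains around 10% moisture and some gelatin leaches out.

If they stay heavy, suspect leftover alginate, especially if alginate-free controls washed alongside them lose their excess. Try another day in 50 to 100 mM sodium citrate with agitation and several changes, then rinse with water. Should that fail, use 50 mM EDTA at pH 7.4 to 8 and thinner pieces. Chelators only remove the calcium, though, and long alginate chains may stay trapped in crosslinked gelatin. This doesn't happen in every gel, so check with fluorescein-labeled alginate, and try a much shorter-chain alginate if signal remains.

Moisture is the other candidate, so dry to constant mass and weigh straight from a desiccator. If each scaffold is only a few milligrams, weigh several together to keep balance error from muddying the comparison.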